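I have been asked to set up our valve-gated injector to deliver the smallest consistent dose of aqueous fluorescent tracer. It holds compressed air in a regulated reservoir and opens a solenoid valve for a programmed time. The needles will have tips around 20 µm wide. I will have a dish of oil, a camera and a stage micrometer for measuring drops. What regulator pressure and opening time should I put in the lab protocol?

My instinct is to lower the regulator, but I need to consider pressure and duration together. With a pulsed diaphragm pump and a tip near 110 µm, maximum pressure for 10 ms or less gives the smallest repeatable watery drop, about 25 nL. Lower pressure needs longer pulses there and roughly doubles the minimum.

That is not established for a reservoir or for tips as fine as mine. The cause might be surface tension, which my needle also faces, or erratic motor starting, which my valve avoids. I cannot borrow the volume or assume the same winner.

I can borrow the comparison. I will start at the rig's highest working pressure and 10 ms, vary the opening time, and locate the shortest stable pulse. I will photograph replicates and apply V = πd³/6 to round, unbroken drops. Then I will repeat at lower pressure with the same needle and tracer.

If high pressure gives the smaller stable drop, it goes in the protocol with its shortest stable pulse. Otherwise I will specify whichever setting reaches our dose with less scatter, and label the volume as measured in oil.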